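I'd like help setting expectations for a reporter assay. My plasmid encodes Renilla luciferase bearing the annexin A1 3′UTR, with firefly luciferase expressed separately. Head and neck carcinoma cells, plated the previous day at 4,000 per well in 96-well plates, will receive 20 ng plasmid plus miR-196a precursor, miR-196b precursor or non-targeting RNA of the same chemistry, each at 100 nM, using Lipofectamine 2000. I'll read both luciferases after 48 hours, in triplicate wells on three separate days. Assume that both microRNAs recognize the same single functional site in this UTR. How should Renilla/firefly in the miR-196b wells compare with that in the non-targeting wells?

My first question is whether this much RNA could lower the ratio without targeting anything. In roughly 100 µL, 100 nM is 10 pmol, or about 140 ng, against about 5 fmol of plasmid. That load could stress cells and compete for Argonaute, but the non-targeting wells receive the same dose and chemistry, and firefly normalization largely cancels changes in delivery, survival and general translation. To mimic targeting, an artifact would have to be both sequence-dependent and selective for one luciferase by tens of percent, which seems unlikely.

Could anything run out or arrive too late? With roughly 2,000 duplexes per plasmid, even inefficient delivery should supply ample mimic. Loading takes hours, so repression operates during most of the 48 hours of reporter accumulation. Endogenous miR-196 might already repress the control, but it would have to nearly saturate an abundantly expressed reporter to hide the effect. I'd expect it only to narrow the gap.

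I therefore expect Renilla/firefly to be lower with miR-196b than with non-targeting RNA, and similar to miR-196a. A single site usually gives partial repression, so my rough estimate is 50 to 75% of the control ratio.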